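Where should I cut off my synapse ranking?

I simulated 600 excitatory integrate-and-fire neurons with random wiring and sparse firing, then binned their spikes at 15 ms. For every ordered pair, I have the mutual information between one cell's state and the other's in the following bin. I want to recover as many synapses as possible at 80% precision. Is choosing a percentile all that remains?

Best answer: High scores arise when a spike predicts either firing or silence, so even excitatory networks can fill the tail with anticorrelated, mostly unconnected pairs. Before thresholding, count each pair's four lagged state combinations (1 means firing) and keep it only if n11·n00 − n10·n01 is positive. Where negatives are common, expect potentially severalfold more connections at equal precision.

Wrong lags can make real synapses negative, too. With precise timing and varied delays, first scan lags in roughly 1 ms bins and take the sign at each cross-correlation peak. That combination is untested, so check it against your known wiring.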